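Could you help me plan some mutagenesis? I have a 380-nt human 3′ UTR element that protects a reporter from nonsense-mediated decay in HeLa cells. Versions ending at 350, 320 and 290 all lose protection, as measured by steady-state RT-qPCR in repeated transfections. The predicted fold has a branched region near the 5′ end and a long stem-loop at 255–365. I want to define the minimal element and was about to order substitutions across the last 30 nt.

Hold that order and make shorter constructs first. Each of your cuts leaves part of the stem-loop behind. That remnant could pair with the real core and disable it, even if the intact stem-loop contributes nothing. Your three failures may therefore share one cause.

End the new constructs at 250, 243, 236 and 229, then continue inward, including a cut that removes the next whole domain. Run full-length and no-element controls alongside them. Calculate (construct − no element)/(full length − no element), and choose a cutoff from the controls' scatter.

Your provisional boundary is the end of the shortest construct that reliably protects, ideally with active neighbors. If 236 works, everything beyond it is dispensable in this reporter, despite the longer failures. If all deeper cuts fail, your original boundary holds. There is too little evidence to say which outcome is likelier, and recovery alone would not prove misfolding.

Next, map the 5′ end and combine the trims. Confirm that inhibiting nonsense-mediated decay raises the unprotected reporter but leaves the protected one unchanged. Then design substitutions within that core.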